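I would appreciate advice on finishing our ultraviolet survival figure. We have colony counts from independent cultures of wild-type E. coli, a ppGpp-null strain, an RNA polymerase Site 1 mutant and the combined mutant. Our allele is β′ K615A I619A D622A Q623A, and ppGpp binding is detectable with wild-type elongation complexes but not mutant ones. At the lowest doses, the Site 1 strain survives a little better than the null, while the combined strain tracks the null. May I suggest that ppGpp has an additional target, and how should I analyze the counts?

Survival curves like these arise from dividing the colony-forming titer after irradiation by that of the same culture left unexposed. A gap between a site mutant and a strain lacking ppGpp represents protection that the mutant retains.

Such protection could come from the mutated site itself when an allele spares base recognition, as the older β′ R362A R417A K615A allele with ωΔ2–5 does. Yours removes the guanine contacts, and you have shown loss of binding in the elongation complex. You can therefore proceed with the standard analysis.

1. Convert each count to colony-forming units per milliliter using the dilution and plated volume. Treat plates without colonies as below the detection limit.

2. Divide each irradiated titer by its own unirradiated titer, and take the base-ten logarithm.

3. Plot mean log survival against dose for all four strains, showing the individual cultures. Repeated platings of one culture count as a single biological replicate.

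4. At each dose, subtract the null's mean log survival from the Site 1 mutant's. Give confidence intervals, allowing for the several doses compared. Show the difference between wild type and the null alongside, so readers can judge the scale.

5. Compare the combined mutant with the null in the same way, using doses where both are countable. The altered polymerase elongates slightly faster and pauses less, so their agreement supports attributing its sensitivity to the lost ppGpp response.

6. If the low-dose gap exceeds the uncertainty, report it as a small component of protection outside Site 1. Otherwise, say that your data do not resolve a difference.

A slight gap at low ultraviolet doses is expected with this allele. If it is small beside the full effect of losing ppGpp, write that Site 1 accounts for most of the protection and that the remainder suggests additional targets. Survival counts alone cannot identify them.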